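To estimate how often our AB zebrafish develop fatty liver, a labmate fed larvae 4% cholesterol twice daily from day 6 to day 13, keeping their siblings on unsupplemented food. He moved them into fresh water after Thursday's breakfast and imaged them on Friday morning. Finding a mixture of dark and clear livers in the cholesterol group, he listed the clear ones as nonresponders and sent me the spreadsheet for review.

Keep both groups unfed until Saturday morning and score them at 48 hours. One day without food is little better than none, because cholesterol-induced opacity is still developing, and roughly a quarter of responders may look clear on Friday. Use identical imaging settings, recount the dark livers, and divide mean liver gray by adjacent muscle gray, with lower values indicating greater opacity. Check that the controls stay clear, as starvation alone can cause steatosis. Evidence for the timing is limited, so compare both days' images, and state the fast's length when reporting.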